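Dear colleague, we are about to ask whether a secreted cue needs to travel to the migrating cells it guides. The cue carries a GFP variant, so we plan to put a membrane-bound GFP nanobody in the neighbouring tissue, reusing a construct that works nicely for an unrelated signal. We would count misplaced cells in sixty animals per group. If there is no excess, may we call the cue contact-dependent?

Your construct earned its reputation with a different signal. In worms, a nanobody trap that works for Wnt fails to visibly capture tagged EGL-17, leaving migration normal although dispersal is required. Your pairing could go either way.

Before counting, image the cue on the neighbouring tissue with and without the trap. If it accumulates, measure depletion in the migrating cells and interpret your counts accordingly. Without accumulation, drop the contact claim and try the cue's own receptor as a sink, checking that it lowers ligand in those cells.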